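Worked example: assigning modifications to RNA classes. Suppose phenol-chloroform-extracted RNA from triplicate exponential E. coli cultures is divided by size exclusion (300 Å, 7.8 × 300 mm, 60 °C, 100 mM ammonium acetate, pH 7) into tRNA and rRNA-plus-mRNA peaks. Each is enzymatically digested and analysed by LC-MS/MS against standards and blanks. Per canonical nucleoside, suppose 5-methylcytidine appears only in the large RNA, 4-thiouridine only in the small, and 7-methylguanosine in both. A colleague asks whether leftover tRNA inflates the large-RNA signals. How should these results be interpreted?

If these assignments proved wrong despite good standards and blanks, the likely culprit would be the separation, since neither control sees tRNA travelling with large RNA. That matters most for 7-methylguanosine, which is roughly twenty times denser in tRNA than in rRNA. About 5% tRNA by mass could mimic the whole large-RNA signal, and 1% would add roughly a fifth.

However, your data contain a tracer. In E. coli tRNA, 4-thiouridine is about as abundant as 7-methylguanosine, so carryover would bring both. You detect it in the small fraction after the same handling, but not in the large. Its detection limit divided by its small-fraction level gives you a ceiling on contamination. Substantial carryover is also unlikely because the sizes differ greatly and 60 °C disrupts association between RNAs. Nor can tRNA explain 5-methylcytidine, which is absent from that fraction.

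I would take the results as they stand: 4-thiouridine belongs to tRNA, 5-methylcytidine to large RNA, and 7-methylguanosine to both, with no sign of meaningful inflation. This fits the known presence of both methylations in 16S and 23S rRNA. Because rRNA dominates that peak, the signals are most plausibly ribosomal and do not establish any mRNA modification.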